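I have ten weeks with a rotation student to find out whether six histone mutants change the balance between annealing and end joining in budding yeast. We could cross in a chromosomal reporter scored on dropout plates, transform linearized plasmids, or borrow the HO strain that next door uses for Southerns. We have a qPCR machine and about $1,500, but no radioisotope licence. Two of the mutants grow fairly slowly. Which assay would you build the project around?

I'd build it around the chromosomal reporter, provided it scores annealing and end joining as separate outcomes. It measures repair in native chromatin, which is the point with histone mutants, and plating is cheap and easy to learn.

Start the crosses now, ideally before the student arrives. Allow three to four weeks for strains, one for a pilot with wild type, rad52Δ and dnl4Δ, and three for triplicate experiments on two isolates per mutant. Check the histone genotypes first, because if they involve two deleted loci and a plasmid, transforming in the reporter may be quicker.

Normalise each strain to its own uninduced plates, give the slow growers an extra day or two, and report each outcome per cell plated as well as the ratio. Even with extra time, an annealed product may fail to grow on dropout, so sequence the junction in 10 to 20 marker-negative survivors per strain before calling that class end joining. Use qPCR across the cut site to check cutting, since histone mutants can alter GAL induction. Plates, primers, sequencing and qPCR mix should fit your budget.

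The other assays have narrower uses:

- Linearized plasmids are the fallback if strains aren't ready by week four. They need no crosses, but incoming naked DNA may miss chromatin effects. Normalise to uncut plasmid.
- The HO strain is best for following up the kinetics of one or two hits, using qPCR in place of Southerns, so you need no isotope.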